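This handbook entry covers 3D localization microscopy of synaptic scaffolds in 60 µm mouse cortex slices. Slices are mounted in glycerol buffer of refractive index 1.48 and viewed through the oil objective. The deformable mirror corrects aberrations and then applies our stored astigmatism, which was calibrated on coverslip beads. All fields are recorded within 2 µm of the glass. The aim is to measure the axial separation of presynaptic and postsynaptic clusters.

1. Confirm the imaging depth. Tens of micrometres into mismatched tissue, residual spherical aberration makes spots rounder and calls for stronger astigmatism. These fields lie within 2 µm of the glass, so little accumulates, whatever the slice thickness.
2. Correct the aberrations and apply the stored astigmatism, because the imaging conditions closely match the calibration.
3. Check that spots elongate in perpendicular directions above and below focus, which confirms that they encode height.
4. Assign z from the bead curve, apply the usual drift and focal shift corrections, and measure the separations.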